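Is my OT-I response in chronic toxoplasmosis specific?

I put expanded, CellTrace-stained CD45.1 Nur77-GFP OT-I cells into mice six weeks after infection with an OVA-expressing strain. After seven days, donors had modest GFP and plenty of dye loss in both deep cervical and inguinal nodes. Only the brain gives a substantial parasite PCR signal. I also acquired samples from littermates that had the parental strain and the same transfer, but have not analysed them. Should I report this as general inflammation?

Best answer: Open the littermate files first, because they contain your negative control. Inguinal nodes cannot play that role. They may show as much division as cervical nodes when parasite DNA is largely confined to the brain. Antigen could remain from the acute phase, or divided cells could have arrived from elsewhere.

Select all CD45.1 donors in each sample and find the percentage that are as dim for CellTrace as unstained host CD8 cells. Average this by infection and node type, then subtract parental from OVA. If the gap is reproducibly positive, allowing for experiment as a block, the response depends on antigen. Expect something like four to six times the parental value from a clear response. If the littermates show similarly heavy dilution, suspect bystander or culture-driven division.

Don't let modest GFP overrule that result. By day seven, the reporter in expanded cells can look identical in both infections despite very different proliferation. Nobody has established why, or how widely this applies, so overlay your own two groups before relying on it.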